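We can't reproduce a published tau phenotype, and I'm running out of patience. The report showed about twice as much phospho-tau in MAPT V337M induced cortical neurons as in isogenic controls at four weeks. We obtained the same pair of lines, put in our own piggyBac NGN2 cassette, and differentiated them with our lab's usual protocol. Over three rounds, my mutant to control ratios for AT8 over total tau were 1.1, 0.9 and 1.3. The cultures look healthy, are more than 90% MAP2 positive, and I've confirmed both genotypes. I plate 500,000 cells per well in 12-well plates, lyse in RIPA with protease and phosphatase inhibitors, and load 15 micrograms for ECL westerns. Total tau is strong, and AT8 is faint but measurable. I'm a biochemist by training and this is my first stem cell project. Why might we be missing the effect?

I'd suspect the faint AT8 signal first, then differences between your cultures and theirs. Your ratios argue against a twofold effect under your conditions, but only if that band is specific and in the linear range.

1. The blot may be compressing the difference. AT8 near background and saturated total tau make an unreliable ratio. Run a dilution series, then try 30 to 40 micrograms for AT8 and 2 to 5 for total tau, ideally with fluorescent detection. Block with BSA in TBS, and add PHF1 or pS396, which usually give stronger signals.

2. Your neurons may be in a different state. MAP2 says little about maturity or subtype, and tau phosphorylation is already high in young neurons and changes with age. Insulin, antioxidants, glia and density can also shift it. Get the authors' exact protocol, and harvest at a fixed interval after feeding, because fresh insulin inhibits GSK3. Compare the early steps too, since NGN2 gives little forebrain identity without prior patterning, and replating straight into Neurobasal Plus/B27 Plus can push neurons posterior. Whether that affects your phenotype is uncertain, but if you use Plus, check FOXG1, TBR1 and HOXA1, and try standard Neurobasal with B27 without vitamin A for the first week.

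3. You may be sampling a different tau pool. Match their extraction, and compare your RIPA supernatant with direct lysis in hot SDS buffer. Keep washes brief, because chilling live neurons raises tau phosphorylation and could mask a difference.

4. Your engineering may have changed the lines. Separate piggyBac integrations can give different NGN2 doses, and selection can enrich abnormal cells. Compare NGN2 induction and check both karyotypes.

Start with your existing lysates. Alongside the dilution series, treat a duplicate membrane strip with lambda phosphatase to confirm that the AT8 band disappears. Also ask the authors for frozen pellets from both genotypes, which is the most decisive test. If their samples show the effect on your blot, the difference lies in your cells or harvest.

Then run their protocol beside yours for three differentiations, harvesting at four and six weeks and quantifying blind. If a validated assay still gives ratios near one, I'd try an independent isogenic pair or stop. An effect from one pair can be clone specific, and your negative result may be correct.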